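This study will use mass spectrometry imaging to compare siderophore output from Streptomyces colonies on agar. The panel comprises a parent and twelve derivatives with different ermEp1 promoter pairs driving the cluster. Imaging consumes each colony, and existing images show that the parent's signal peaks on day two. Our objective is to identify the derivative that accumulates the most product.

We will image a time series and compare each strain's own maximum. Replacement promoters can delay and prolong production, so day-two images could underrate good producers.

Three separate colonies per strain will be sampled every 12 h for at least 96 h, with extra points between 12 and 30 h, continuing until signals plateau. We will sum signal over colony and halo, normalized to an internal standard, and rank on product regardless of promoter strength. Evidence for the delay is limited to liquid culture, so we will bracket onset between the last negative and first positive images.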